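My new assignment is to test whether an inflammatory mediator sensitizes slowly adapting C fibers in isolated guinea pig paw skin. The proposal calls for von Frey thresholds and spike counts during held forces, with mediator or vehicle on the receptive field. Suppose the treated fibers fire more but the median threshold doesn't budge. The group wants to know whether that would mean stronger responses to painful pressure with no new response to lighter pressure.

I couldn't tell them that from a tied median. A fiber could start firing at a lower force and still ignore the next filament down. In mouse skin-nerve work, firing can decrease while filament medians stay put. That such ties hide real shifts is reasoned from the gaps between filaments, without a direct comparison of methods, but my filaments have those gaps too. I'll treat a match as unresolved.

I need a continuous reading, and a feedback-controlled ramp is the first thing to try. It is established for threshold increases in slowly adapting mouse glabrous fibers, so for a decrease in guinea pig its settings are starting values. I'll begin with a flat 0.8 mm tip and go from 0 to 100 mN in 10 seconds, taking first-spike force as threshold. Two minutes of baseline will reveal any ongoing discharge, and the held forces will stay as a separate test.

I'll ask the group now what size of drop would matter. Then I'll report any extra firing, and say it is confined to suprathreshold forces only if the mediator-minus-vehicle confidence interval excludes that drop.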